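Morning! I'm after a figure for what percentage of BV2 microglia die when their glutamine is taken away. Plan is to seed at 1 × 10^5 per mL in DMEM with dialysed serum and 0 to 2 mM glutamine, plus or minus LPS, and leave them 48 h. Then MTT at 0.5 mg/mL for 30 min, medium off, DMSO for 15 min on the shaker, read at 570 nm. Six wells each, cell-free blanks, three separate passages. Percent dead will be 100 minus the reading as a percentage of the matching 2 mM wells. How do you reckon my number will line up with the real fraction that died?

Morning! Let's write down what the absorbance represents: the number of living cells left in the well, multiplied by how much MTT each reduces in 30 minutes. Your subtraction gives percent dead only if the deprived wells would otherwise hold as many cells as the controls, each equally active.

First we draw the growth curves. BV2 cells double roughly once a day or faster, so 100 cells in 2 mM glutamine could become about 400 by 48 hours. Glutamine supplies nitrogen for nucleotides and carbon for metabolism, so withdrawing it slows or stops division. If our deprived cells stay at 100 and every one survives, we read 25% of control and report 75% dead. Even if they double once, we report 50% dead with no deaths at all.

Then we add activity per cell. MTT reduction depends on NAD(P)H supply, which glutamine withdrawal can lower. If the arrested cells each make, say, 30% less formazan, our apparent death rises to about 82%. LPS changes both proliferation and metabolism, so matching LPS controls won't make the error equal between the two arms. Cell-free blanks correct neither effect.

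So we should expect your number to overstate the fraction that died, probably by tens of percentage points at the lowest glutamine levels. Some cells may really die, but this reading cannot separate them from cells that were never produced. We can report it as MTT reduction relative to control. For death, we should add propidium iodide and Hoechst directly to the wells without removing the medium, then count dead and total cells, including floaters. A starting count and imaging at intervals will reveal growth arrest and catch cells that die and disintegrate before 48 hours.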